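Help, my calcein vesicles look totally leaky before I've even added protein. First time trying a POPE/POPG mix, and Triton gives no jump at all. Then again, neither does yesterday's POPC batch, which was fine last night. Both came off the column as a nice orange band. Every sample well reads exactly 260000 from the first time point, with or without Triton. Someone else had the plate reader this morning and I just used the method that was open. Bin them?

Don't bin them. An identical 260000 in every well almost certainly means the detector is saturated, probably because the open method has the gain too high. Even fully leaked samples would vary between wells, and Triton can't give a jump when the reading is already at the ceiling. Yesterday's good batch doing the same points to the reader, and the orange bands suggest concentrated, self-quenched calcein was trapped.

1. Load last night's method if you have it. Otherwise, set excitation to about 490 nm and emission to about 520 nm, and check the bandwidths and top or bottom reading.
2. In a black plate, set up fresh wells of buffer alone, each batch intact, and each batch with 0.1% Triton. The wells you've already lysed can't give you a baseline.
3. Adjust the gain on the brightest Triton well so that it reads about 70 to 80% of maximum, then fix it for the whole run. Automatic gain set on intact vesicles will saturate again on lysis.
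4. If it's still pinned at low gain, dilute the vesicles tenfold in assay buffer. Around 10 to 50 µM lipid is usually plenty.
5. Watch the baseline for ten minutes before adding protein. Good vesicles should read fairly flat and rise severalfold with Triton, often five times or more.

Use the POPC as your reference. If it recovers but the POPE/POPG still has a high baseline once on scale, pass that batch down a fresh column. A baseline that then stays low means it was free dye carried over. One that climbs again means real leakage, so check that the outside buffer matches the osmolarity of the calcein solution and contains no added calcium or magnesium. If you do need to remake them, hydrate and extrude at 35 to 40 °C, since POPE melts at about 25 °C.

Today's saturated readings can't be recovered, so rerun those wells, and save the working method under your own name.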